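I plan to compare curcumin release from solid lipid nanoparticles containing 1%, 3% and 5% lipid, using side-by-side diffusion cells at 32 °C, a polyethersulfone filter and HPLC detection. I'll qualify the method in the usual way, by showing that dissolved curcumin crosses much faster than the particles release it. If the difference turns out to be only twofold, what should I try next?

Before chasing a bigger difference, consider that a dilute, greasy compound and its carrier will both be pressed against a finely porous solid. So much surface can hold a great deal through weak attractions alone. The imaging dye indocyanine green gives a shifted spectrum in narrow plastic tubing, probably because it gathers on the wall.

Your filter could likewise gather particles, and shopping for a wider gap would then select the stickiest filter. For your system this is only a suspicion. With quercetin vesicles, however, nylon and PTFE pass free drug equally fast yet rank formulations differently, and the better membrane gives only about a twofold gap.

So next, run the solution and all three formulations, especially the 5%, on a second polymer of matched pore size, with about six replicates per filter type. Compare rate, lag and the curcumin recovered by sonicating used filters in ethanol for 15 minutes. Drop a filter that is slower, lags longer and retains more, however attractive its gap.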